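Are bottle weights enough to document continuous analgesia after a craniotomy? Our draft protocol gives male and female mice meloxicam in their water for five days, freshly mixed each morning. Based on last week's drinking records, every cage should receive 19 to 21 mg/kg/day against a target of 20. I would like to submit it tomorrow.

**Accepted answer:** No, because hitting the daily target says nothing about timing. Mice do most of their drinking after dark and eliminate half their meloxicam in about 2.3 hours. Calculate what survives a pause using 0.5^(hours ÷ half-life): ten hours leaves roughly 5%. Late-day concentrations will usually be under the estimated therapeutic range, even with fresh bottles. Your five-day course can also cause intestinal injury and serious illness, particularly in females. Before submitting, agree on a different drug or route with your veterinarian. Carprofen is a better-supported candidate for water.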